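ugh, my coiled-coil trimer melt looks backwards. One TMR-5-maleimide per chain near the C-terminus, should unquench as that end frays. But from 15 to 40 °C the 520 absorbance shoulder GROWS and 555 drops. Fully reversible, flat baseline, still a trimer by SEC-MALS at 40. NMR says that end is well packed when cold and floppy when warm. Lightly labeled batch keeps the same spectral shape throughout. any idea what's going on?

Most likely fraying is what lets your dyes stack. TMR-5-maleimide has almost no linker, so cold, packed helices can hold the dyes close yet unable to turn face to face, while floppy ends let them align. That gives more 520 and less 555, and the lightly labeled batch stays unchanged because its dyes rarely have a partner.

So the probe is probably working, just with the opposite sign. Plot A520/A555 against temperature and compare it with your NMR transition, bearing in mind that stacking can itself favor fraying. An unchanged curve after fivefold dilution would confirm that the contact is within one trimer.

For proximity, compare both batches' anisotropy at each temperature. Energy transfer between nearby dyes (homo-FRET) lowers it, so separation should bring the heavy batch toward the light one. Check that their lifetimes match, since quenching also raises anisotropy.

If you need brightening on melting, try an e or g position with a longer linker, which may allow stacking when folded. Otherwise, keep this construct and use the ratio as a state marker.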